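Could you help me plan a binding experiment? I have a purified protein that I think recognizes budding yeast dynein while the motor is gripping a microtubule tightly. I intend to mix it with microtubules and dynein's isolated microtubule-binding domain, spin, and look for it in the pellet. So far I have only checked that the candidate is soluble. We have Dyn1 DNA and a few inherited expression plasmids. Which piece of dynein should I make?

Most people would reach for a seryl-tRNA synthetase (SRS) fusion labeled 85:82, the stalk register associated with strong binding. However, four residues can switch that helix alignment. Dyn1 3015–3309 sometimes carries the label but behaves as the weak 89:82 form, which can partly conceal an interaction. Sequence anything you inherited.

I would graft Dyn1 3097–3220 directly between 23 residues of SRS's outgoing helix and 29 of its return helix, without linkers. If your candidate needs the stalk, use 3019–3309 with a K3077C/A3250C disulfide and keep everything non-reducing.

Express the graft at 16 °C and purify at pH 8.0. With polymerized tubulin T in excess, fit fraction bound = Bmax × T/(Kd + T). Expect about 1 µM, roughly ninefold tighter than 3015–3309. That ratio is imprecise, so measure both.

Next, confirm that your candidate does not pellet with microtubules alone. Hold it constant, titrate the fusion, and plot recruitment against microtubule-bound fusion, with kinesin on SRS as a control. Confirm any state preference using whole motor domain, comparing no nucleotide with ATP plus vanadate.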